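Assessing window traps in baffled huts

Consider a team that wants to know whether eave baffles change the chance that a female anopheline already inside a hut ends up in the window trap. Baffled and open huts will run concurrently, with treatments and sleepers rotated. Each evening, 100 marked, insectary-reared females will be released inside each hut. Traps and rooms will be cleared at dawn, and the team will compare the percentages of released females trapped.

Comparing these percentages is valid. Trouble arises with wild collections, where the trap's share is calculated from whatever is found in the trap and room. There, baffles can raise the share by around 20 points with fewer mosquitoes in the room and no detectable extra catch. Results on that differ among labs, and anyone using wild collections should check their own counts. Here, however, the denominator is the 100 females placed indoors, which baffles cannot change, and the question concerns capture after entry.

The ordinary analysis therefore applies.

1. Allocate females of the same species and similar age and feeding state at random to the huts. Release them at the same hour, using marks that distinguish huts and nights.
2. At dawn, count the females in each trap that carry that hut's mark for that night. Record wild mosquitoes and those from other releases separately.
3. Divide the marked trap count by 100. Females found in the room and females never recovered both stay in the denominator, because all were available for capture.
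4. Fit a binomial model to the numbers trapped and not trapped, with terms for treatment, hut, sleeper and date. Allow for extra variation between releases, since mosquitoes sharing a hut-night share its conditions.
5. Report the adjusted percentage trapped in each configuration, with the baffled-minus-open difference and its confidence interval.

The conclusion should be worded as applying to mosquitoes already indoors, which is what the team asked about. An interval wholly below zero indicates that baffles reduce capture after entry. An interval spanning zero demonstrates no difference, although a wide one may leave room for a useful effect. If the interval lies wholly above zero, report that baffles improve capture after entry, and prefer them for that purpose.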